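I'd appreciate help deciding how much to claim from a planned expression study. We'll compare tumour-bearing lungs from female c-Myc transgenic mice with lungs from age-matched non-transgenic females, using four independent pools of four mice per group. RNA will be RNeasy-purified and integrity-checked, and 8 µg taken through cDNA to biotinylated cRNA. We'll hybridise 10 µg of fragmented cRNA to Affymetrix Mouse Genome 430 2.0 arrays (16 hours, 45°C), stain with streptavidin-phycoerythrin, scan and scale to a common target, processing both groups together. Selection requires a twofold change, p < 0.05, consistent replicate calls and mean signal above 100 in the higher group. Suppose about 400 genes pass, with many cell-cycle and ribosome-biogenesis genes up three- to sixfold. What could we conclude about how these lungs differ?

The first thing to weigh is whether the platform could create this pattern. Labelling and probe efficiency do distort signals, but largely in the same way for a given transcript in both groups, which you are processing together. Residual technical variation for well-detected transcripts is typically far below twofold, and your intensity and consistency filters remove the least reliable measurements. A few of the 400 may be false positives, but noise would not produce coordinated three- to sixfold increases in two related programmes.

Scaling deserves a thought because Myc can increase total RNA per cell. Equal input and a common target intensity remove any uniform increase, so your values describe relative abundance. That could understate increases per cell and make some unchanged genes look reduced, but it would not selectively lift cell-cycle and ribosome-biogenesis genes above the rest.

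Cell composition also sets a limit on the wording. Tumour-bearing lung contains many more proliferating epithelial cells than the largely quiescent normal organ, which could account for much of the increase. That would matter for a claim about regulation within a particular cell type. Your question is how the lungs differ, however, and altered composition is a real part of that difference.

You could conclude that tumour-bearing lungs from these female c-Myc mice have a substantially different expression profile, with about 400 genes meeting your criteria and marked enrichment of transcripts for proliferation and ribosome production. That is consistent with Myc-driven tumour growth, and I would state it confidently as a difference in relative transcript abundance in whole tissue. Calling individual genes direct Myc targets, or separating transgene effects from the consequences of having a tumour, would take further evidence, such as Myc binding data, sorted cells or transgenic lungs sampled before tumours appear.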